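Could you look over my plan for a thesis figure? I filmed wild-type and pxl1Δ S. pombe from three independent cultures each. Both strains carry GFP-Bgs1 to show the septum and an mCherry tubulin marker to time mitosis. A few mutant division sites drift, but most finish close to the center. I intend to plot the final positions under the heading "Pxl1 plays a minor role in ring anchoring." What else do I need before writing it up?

Hold that heading, because GFP-Bgs1 partially rescues ring sliding and septation in pxl1Δ. Your control divides centrally either way, so the tag probably narrows the gap you are plotting.

1. Grow wild type and pxl1Δ with and without GFP-Bgs1, keeping the tubulin marker in all four. Stain with Calcofluor White.
2. Measure cell length L and the distance d from septum to nearest tip. Plot percent offset, 100 × (L/2 − d)/L, and report the fraction above 10%. Expect roughly a third in the mutant with untagged Bgs1 and almost none in wild type. Tally singly septated and multiseptated cells separately.
3. Make the pair with untagged Bgs1 your main result. Subtract its mutant-minus-control difference from the tagged pair's, with a confidence interval across cultures. A negative value indicates suppression.
4. Film a ring marker about every three minutes from spindle appearance, leaving Bgs1 untagged. Check your markers against the unmarked mutant.

If time runs out, write: "Pxl1 contributes to ring anchoring, and the effect measured in the GFP-Bgs1 background is probably an underestimate."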